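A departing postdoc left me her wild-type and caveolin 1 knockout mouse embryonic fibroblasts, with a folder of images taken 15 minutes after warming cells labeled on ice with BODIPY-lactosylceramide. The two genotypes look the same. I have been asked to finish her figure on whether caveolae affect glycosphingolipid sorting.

Load continuously: that is what I must add. The cells get 5 µM albumin-bound lipid for 3 hours at 37 °C, a wash, and 1 hour without probe. Then I will measure what fraction of each cell's signal overlaps LysoTracker, expecting more in knockouts. Her matching images are just what a slow, minor pathway predicts, so I will repeat that condition alongside as the control. Only sustained excess is likely to expose the defect. Not every lab sees this, so I will test several clones before believing it.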